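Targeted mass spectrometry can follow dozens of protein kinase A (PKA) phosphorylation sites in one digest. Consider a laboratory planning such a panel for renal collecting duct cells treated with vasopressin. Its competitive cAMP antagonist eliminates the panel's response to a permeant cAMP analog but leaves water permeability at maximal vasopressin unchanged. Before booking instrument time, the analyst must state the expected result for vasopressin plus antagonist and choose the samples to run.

The working prediction is a partial fall in the panel's overall vasopressin response. Digestion combines substrates from every compartment, including many that contribute nothing to water transport. Permeability may stay maximal as long as one small PKA pool remains active enough. Its reserve cannot be assigned to the other sites, and doing so would underestimate their inhibition.

Prepare basal, vasopressin and analog samples, each with and without antagonist, choosing an analog dose that matches the hormone's phosphorylation signal. Normalize phosphopeptides to their parent proteins. For each clearly stimulated site, use unlogged intensities to obtain 1 − (inhibited increase above basal)/(control increase above basal). Report the distribution as well as the average, since individual sites can differ. Plan enough replication to resolve an incomplete loss.

In parallel cultures, measure cAMP, the panel and permeability over the same vasopressin range, then repeat with antagonist. These curves reveal each measurement's reserve and any loss of potency beneath an unchanged maximum. Support for this pattern comes from a single other cell type, so estimate its size with a pilot.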